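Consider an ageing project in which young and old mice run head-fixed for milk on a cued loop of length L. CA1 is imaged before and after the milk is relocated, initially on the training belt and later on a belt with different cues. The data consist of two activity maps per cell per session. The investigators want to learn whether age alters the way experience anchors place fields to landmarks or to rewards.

The usual estimate subtracts the training belt's goal-referenced fraction from the new belt's and calls the remainder novelty. Its flaw is that the new belt is also second, and a second environment with the same task can stay mostly goal-referenced after becoming familiar.

As simple bookkeeping, write the first belt's fraction as G1 = B. On first exposure to the second belt, G2 = B + N + H, where N represents novelty and H history. Subtraction yields only N + H. Matching experience removes novelty, giving G3 = B + H. Hence N = G2 − G3 and H = G3 − G1, which makes the third measurement essential.

Within each age group, counterbalance the belts and train with a fixed reward. Obtain G1 before the second belt ever appears, since going back may not restore it. Obtain G2 on introduction and G3 after equal laps. Time and repeated reward moves also enter H, so retest controls kept on the first belt. Where possible, use separate cohorts so that every test is a first move.

Each test comprises about 100 laps on either side of a reward move of L/2. For cells reliable in both blocks, a peak displacement Δ on a loop gives d = min(|Δ|, L − |Δ|). Cue-bound fields stay put, so d ≤ w defines space referencing. Reward-bound fields travel halfway round, so d ≥ L/2 − w defines goal referencing. The remainder are intermediate. Take w from where a fixed-reward shift histogram reaches chance. Random shifts are uniform between 0 and L/2, placing 2w/L in each referenced class.

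Report all three fractions per mouse, inspect field locations, and confirm with population-vector correlations across blocks in belt and reward coordinates.

H may be small in your setup, so estimate it there. Evidence for it is slim and covers only days on tactile belts. Laboratories differ for unidentified reasons, and spatial coding can persist in virtual reality.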